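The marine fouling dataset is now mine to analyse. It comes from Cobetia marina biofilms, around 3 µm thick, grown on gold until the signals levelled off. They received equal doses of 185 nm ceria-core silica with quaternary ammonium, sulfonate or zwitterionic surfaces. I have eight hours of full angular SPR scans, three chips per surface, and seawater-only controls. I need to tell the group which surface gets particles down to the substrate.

Ordinarily I would sort by resonance angle gain, but biofilm loosening could keep the angle falling for my entire eight hours, even with particles reaching the gold. I cannot count on the faint waveguide feature surviving exposure either.

What I need is the height of the dip's floor, R, because particles near the gold raise it through scattering or absorption. I will leave the scans unscaled, fit each minimum locally, and take ΔR = R(t) − R(injection). After removing the seawater control's change, I will order the surfaces by how much and how soon ΔR rises and stays up. Differences must exceed the spread among chips, including controls. If R climbs while the angle drops, that surface remains a candidate.

The doses, sizes and cores match, so the comparison is fair. Still, support for this readout is slim, and restructuring could mimic entry. I will call the order provisional, book confocal imaging, and request a 24–48 hour run to look for a late angle rise above baseline.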